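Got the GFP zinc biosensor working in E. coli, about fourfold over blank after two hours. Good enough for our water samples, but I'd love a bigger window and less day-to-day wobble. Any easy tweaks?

Lowering the blank is probably your easiest win, because stray zinc partly switches the sensor on. If you're using LB, move to MOPS minimal medium without added zinc, made with ultrapure water in plasticware. Its low phosphate also keeps more sample zinc available. Subtract the autofluorescence of an empty-vector strain before calculating fold change, and try reading at three and four hours, since GFP may still be accumulating.

The wobble usually comes from the starting cells. Dilute overnights 1:100, grow to OD600 0.3, and start every assay at the same density, say 0.1, with fixed temperature and shaking. For frequent testing, freeze one large batch as single-use aliquots in 15% glycerol and give each an identical recovery.

Run triplicates in black, clear-bottomed plates, fill the outer wells with water, fix the gain and divide fluorescence by OD. Put zinc standards on every plate, initially spanning 0.1 to 100 µM, and report concentrations from that curve, which cancels much of the daily drift. Spiking a duplicate of each water sample with known zinc will reveal suppression by hardness, organic matter or toxicity.

If the blank stays bright, the promoter is probably leaky, and a lower-copy plasmid is worth trying. Since fourfold already does the job, though, I'd stop short of cloning.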